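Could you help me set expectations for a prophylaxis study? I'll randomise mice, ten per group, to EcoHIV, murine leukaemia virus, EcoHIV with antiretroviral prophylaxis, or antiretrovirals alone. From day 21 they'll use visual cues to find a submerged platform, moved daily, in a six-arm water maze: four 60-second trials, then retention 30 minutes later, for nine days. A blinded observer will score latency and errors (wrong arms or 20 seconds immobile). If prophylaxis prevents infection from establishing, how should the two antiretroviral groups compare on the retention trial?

The two antiretroviral groups should perform about equally well on retention. If infection never establishes, the challenged mice are essentially uninfected animals on the same drugs. Both groups should improve across each day's four trials and remember that day's platform position 30 minutes later, with few errors and short latencies, especially over the later days of testing.

Poor vision, weak swimming or low motivation could make a mouse look forgetful, particularly because floating counts as an error and slow swimming lengthens latency. To separate these two groups, though, such an impairment would have to affect one more than the other. They share the drug regimen, so any side effects should apply to both, and successful prophylaxis leaves no continuing infection to make one group ill. A brief reaction to the inoculum should have passed well before day 21. The drugs could conceal a difference if they left both groups unable to do the task, but an impairment that severe is unlikely at tolerated doses and would be evident as a failure to improve across trials.

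The expectation therefore holds. Retention errors and latency in the EcoHIV plus prophylaxis group should be close to those with antiretrovirals alone, and both should be lower than in untreated EcoHIV mice if infection produces the expected deficit. Report the difference with its confidence interval, using the mouse as the unit, since ten per group will leave some scatter.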